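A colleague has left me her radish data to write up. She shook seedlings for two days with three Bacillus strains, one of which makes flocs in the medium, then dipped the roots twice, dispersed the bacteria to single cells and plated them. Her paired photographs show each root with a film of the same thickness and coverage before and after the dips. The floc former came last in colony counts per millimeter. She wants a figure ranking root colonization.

I should plot the counts and keep her ranking. A floc former in last place would worry me if it had built a heavy sheath that came away during washing, because the plates would then reflect only the remnant. I would want to measure its spread onto a sterile seedling before judging it. Her photographs show that the films survived the dips intact, however, so that explanation does not apply. The figure will show log counts per millimeter for every root, with strain means and confidence intervals.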